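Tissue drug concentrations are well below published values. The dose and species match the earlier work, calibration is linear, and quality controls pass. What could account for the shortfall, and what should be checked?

The likeliest cause is incomplete extraction from tissue, although a calculation mismatch is quickest to exclude. Linear calibration and passing QCs show that spiked drug is measured correctly, but not that drug in real tissue survived collection and was released.

- Extraction may be incomplete. Re-extract the pellet and try harder homogenization or a different solvent or pH on a split sample. Substantially more drug means the method needs changing. Bead beating in three volumes of buffer, followed by four volumes of acetonitrile, is a reasonable start.
- The calculation or reporting basis may differ. Work one sample through by hand, checking tissue mass, homogenate dilution and units. Dry weight values run about three to five times wet weight values, and total radioactivity includes metabolites.
- Tissue may suppress the signal in LC-MS, especially with plasma or solvent standards. Compare internal standard areas and reassay at a fivefold dilution. If the corrected result rises, use matrix-matched standards and an isotope-labeled internal standard.
- Drug may degrade during handling. Spike fresh homogenate and compare immediate extraction with extraction after your usual bench time. If it falls, freeze promptly, work on ice and add a suitable stabilizer.
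- Sampling may differ. Match the time point, tissue region and perfusion, since residual blood inflates values for drugs that penetrate poorly. If you used laser microdissection, check each tissue type against homogenates from the same animals, as lipophilic or unstable drugs may read low by a different factor in each.
- Exposure may really be lower. Assay the dosing formulation, and check salt correction, settling, route, vehicle, fasting, strain and sex.

The best single test is plasma from the same animals. If it is also low against the published values, look at dosing, absorption and timing. If it matches, concentrate on tissue handling and arithmetic. A nearly constant shortfall across all tissues suggests a missed factor.

If everything checks out, dose three or four animals per time point with fresh formulation and collect paired plasma and tissue around the expected peak. Ask the authors for their detailed protocol too, as your values may be right for your conditions.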